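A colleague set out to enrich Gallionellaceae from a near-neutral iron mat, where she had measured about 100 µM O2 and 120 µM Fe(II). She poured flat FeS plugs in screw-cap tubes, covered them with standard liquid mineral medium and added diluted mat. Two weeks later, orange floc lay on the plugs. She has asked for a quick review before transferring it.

I would rebuild the tubes first. Iron oxidizers sink with their oxides, so hers land on FeS, where oxygen is nearly zero. A semisolid overlay would hold them up, but at O2 and Fe(II) levels far below her mat's.

She should give them an FeS-free shelf to land on. In a 10 mL tube, set 1–2 mL of medium containing 0.5% agarose. Autoclave a 1:1 mix of FeS suspension and medium with 1.3% agarose, then set 0.5–0.8 mL against one side at 45°, leaving some base exposed. Add 4 mL of liquid medium matched to the site's Na, K, Mg, Ca, pH and alkalinity. Keep air above it, because oxygen declines with depth.

She should follow O2 and Fe(II) at the shelf in uninoculated tubes for two weeks, adjusting plug size or liquid depth toward her field readings. Then she can inoculate 10^-4 to 10^-6 mat dilutions and harvest the shelf after 14 dark days at site temperature. The design has been tried at few sites, so she should confirm enrichment by qPCR.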